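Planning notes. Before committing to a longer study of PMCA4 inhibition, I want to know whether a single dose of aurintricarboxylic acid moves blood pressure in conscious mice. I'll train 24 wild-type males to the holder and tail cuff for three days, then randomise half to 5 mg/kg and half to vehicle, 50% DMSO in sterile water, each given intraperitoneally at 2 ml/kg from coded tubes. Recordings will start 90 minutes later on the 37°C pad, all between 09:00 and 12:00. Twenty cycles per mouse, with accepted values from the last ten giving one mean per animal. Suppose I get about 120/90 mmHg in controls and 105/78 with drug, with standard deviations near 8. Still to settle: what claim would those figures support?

I have a difference of 15 mmHg systolic and 12 diastolic. With twelve mice per group and standard deviations near 8, each difference has a standard error of about 3.3, giving 95% intervals of roughly 8 to 22 and 5 to 19 mmHg.

Could the injection or solvent explain that? A 25 g mouse receives 50 microlitres, containing about 1.1 g/kg DMSO. That can irritate and might shift pressure somewhat, but both groups receive it on the same schedule. To create the gap, it would have to act very differently in the presence of drug. I have no particular reason to expect that, and the control pressures are plausible for restrained mice.

Next I consider what the cuff relies on. The method was developed in rats and needs a warm, well-perfused tail whose artery closes and reopens as cuff pressure changes. Trained, warmed wild-type mice meet those conditions. A drug that severely reduced tail flow could undermine them, but that should show up as weak signals and more rejected cycles, which I can check in the recordings. PMCA4 inhibition would, if anything, be expected to relax vessels, and warming already dilates the tail in both groups. A purely local artefact of 15 mmHg therefore seems unlikely, although I trust the systolic value more than the diastolic.

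I would claim that a single 5 mg/kg intraperitoneal dose of aurintricarboxylic acid lowers tail-cuff blood pressure by about 15/12 mmHg relative to vehicle at around 90 minutes in conscious, restrained male mice. That answers the pilot question and supports proceeding. Whether the fall persists, and whether this compound produces it through PMCA4 or one of its other targets, are questions for the longer study.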